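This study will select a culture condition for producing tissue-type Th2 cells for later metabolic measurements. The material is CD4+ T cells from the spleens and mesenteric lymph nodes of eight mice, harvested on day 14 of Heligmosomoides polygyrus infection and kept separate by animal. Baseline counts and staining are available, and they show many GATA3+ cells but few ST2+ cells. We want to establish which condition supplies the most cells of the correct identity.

The primary condition will be IL-2 plus IL-33 with no T cell receptor stimulus. Infection has already primed these cells, which now require a tissue signal. Standard polarization would expand GATA3+ cells largely lacking ST2. Anti-CD3/CD28 is chiefly responsible, and it depresses both ST2+ frequency and number even when IL-33 is supplied.

1. We will plate total CD4+ cells without ST2 selection, since negative cells can convert. Each uncoated well of a 12-well plate will receive 1.2 mL at 0.5 million cells/mL.
2. Medium will be RPMI 1640 with 10% FBS, 2 mM glutamine and 100 U/mL penicillin/streptomycin. Arginine will remain near 1.1 mM. Rapamycin and polyamine synthesis inhibitors will be excluded because they impair development.
3. On day 0, primary wells will receive 100 U/mL human IL-2 and 25 ng/mL mouse IL-33, without IL-4, anti-IFN-γ or parasite antigen.
4. Every mouse will also contribute an IL-2-only control and a control given three days of anti-CD3/CD28. An exploratory arm will supplement the primary condition with IL-25 and TSLP at 25 ng/mL each, as either alone adds nothing.
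5. On day 5, we will calculate yield as the live cell count multiplied by the GATA3+ST2+FOXP3− fraction of live cells. Conditions will be ranked on this number within each mouse.
6. Identity checks will include increased CCR8, a KLRG1+ subset and amphiregulin after PMA/ionomycin, expected in about four fifths of IL-4-expressing cells. Supernatant amphiregulin will carry more weight, because IL-2-only cells can stain positive while secreting essentially none.
7. Cultures will be enriched before bulk metabolic assays, with the TSLP receptor replacing GATA3 when sorting live ST2+ and ST2-negative Th2 cells.

We will describe the product as tissue-resident-like, since it expresses less CCR8 than tissue cells and its capacity for residence is unproven. Conclusions will be restricted to this infection model.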